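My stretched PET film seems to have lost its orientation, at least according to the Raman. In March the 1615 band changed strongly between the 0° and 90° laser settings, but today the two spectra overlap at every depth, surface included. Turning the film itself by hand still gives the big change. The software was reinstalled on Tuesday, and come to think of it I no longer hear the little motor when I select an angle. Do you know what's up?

Your film is fine, since turning it by hand still gives the big change. The polarisation rotator has almost certainly stopped moving because the reinstall lost its driver or settings.

Check that the half-wave plate motor is enabled and on the right port, then home it and listen as you select 90°. If it stays silent, power-cycle the controller, reseat the cable, and restore the old configuration or ask the vendor for it. Once it moves, check that the 90° setting matches turning the film by 90°, with any analyser removed, as the zero offset may have been lost too.

Meanwhile, keep rotating the film by hand. Repeat any polarisation measurements made since Tuesday, and warn other users.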